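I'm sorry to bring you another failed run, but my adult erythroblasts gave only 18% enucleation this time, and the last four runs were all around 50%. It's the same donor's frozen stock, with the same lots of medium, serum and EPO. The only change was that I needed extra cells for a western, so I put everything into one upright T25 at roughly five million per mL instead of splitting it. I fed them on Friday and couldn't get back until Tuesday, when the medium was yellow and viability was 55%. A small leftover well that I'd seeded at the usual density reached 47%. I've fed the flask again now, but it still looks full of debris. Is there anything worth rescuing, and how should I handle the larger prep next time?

I wouldn't try to rescue the flask for enucleation data or the western. The cells almost certainly ran out of nutrients and acidified the medium during four days at high density, and standing the flask upright made gas exchange worse by deepening the medium over a small, crowded surface. Your leftover well at 47% is the control you needed: the cells and reagents are fine, and there's nothing else to troubleshoot.

Feeding won't reverse that damage, and lysate would reflect stress and proteolysis as much as differentiation. If you could use material for testing an antibody, remove dead cells over Ficoll or with a dead cell removal kit, wash, and freeze a pellet, bearing in mind that cleanup can change the mix of stages. Otherwise, harvest the good well if it's still healthy and thaw a new vial.

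Next time, keep the density that worked in the well and scale up volume and surface area together. Typical ranges are 0.2 to 1 million per mL while the cells are dividing quickly, and 1 to 2 million per mL late in maturation. Lay flasks flat with vented caps and keep the medium about 2 to 3 mm deep, which means roughly 5 to 7 mL in a T25, 15 to 20 mL in a T75, or 35 to 50 mL in a T175. For example, 30 million late cells would sit comfortably in two T75s. Count and feed every two days. If a Friday to Tuesday gap is unavoidable, seed at a third to half of your usual density, or ask someone to add medium on Sunday.

You may also need fewer cells than you think, as 1 to 2 million per lane is usually enough. Haemoglobin dominates late lysates, so load by cell number. Keep a small well at the usual density beside the big prep again, since that is what made this run so easy to explain.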